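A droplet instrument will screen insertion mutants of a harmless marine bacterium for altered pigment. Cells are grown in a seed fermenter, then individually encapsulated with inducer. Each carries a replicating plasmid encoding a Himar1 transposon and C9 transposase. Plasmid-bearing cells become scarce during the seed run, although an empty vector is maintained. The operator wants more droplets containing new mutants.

A productive droplet needs a cell whose donor survived expansion and then transposed. With fractional loss p per generation, g generations and induced insertion probability f, yield scales as f(1 − p)^g. Stronger induction improves only f, while losses, plausibly from leaky transposase, compound beforehand.

Therefore use the most active enzyme that lasts through the run. C9 suits brief expansion on temperature-sensitive plasmids, but here start with E137K alone under promoter plus riboswitch control. Since tolerance is host-dependent, verify stability under selection beside empty vector for all g generations.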